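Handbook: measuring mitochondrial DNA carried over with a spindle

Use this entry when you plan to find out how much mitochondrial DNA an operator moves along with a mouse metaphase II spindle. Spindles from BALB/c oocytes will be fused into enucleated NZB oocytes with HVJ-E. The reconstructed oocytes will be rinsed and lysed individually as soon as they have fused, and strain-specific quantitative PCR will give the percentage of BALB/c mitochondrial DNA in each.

Scheduling matters when reconstructed mouse oocytes are to be fertilized. Transfer and recovery ahead of sperm injection lowers normal fertilization compared with injecting first, although labs differ on this. These oocytes go into lysis buffer without ever meeting sperm, so the ordinary transfer procedure applies.

1. Collect both strains' oocytes 16–18 hours after hCG and culture them for 30–60 minutes. Use separate, labelled drops, since a mix-up would corrupt the measurement.
2. Place the oocytes in 2.5 µM cytochalasin B for 5–10 minutes. This softens the cortex so that the spindle can be withdrawn without tearing the membrane.
3. Open each NZB zona with the laser and remove the spindle with a pipette of 15 µm inner diameter. This leaves the recipient cytoplast.
4. Aspirate a BALB/c spindle by the technique you want to assess, since the cytoplasm taken here determines carryover. The standard pipette is 15 µm. For about fivefold less carryover, use a 12 µm pipette and trim the karyoplast in a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute and 2.5 µM cytochalasin B, keeping its membrane intact.
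5. Immediately expose half the karyoplast to HVJ-E for 40–60 seconds. Insert it under the recipient's zona and press it against the membrane for 3–5 minutes, as fusion needs close contact.
6. Once it has fused, rinse the oocyte thoroughly in mHTF to remove debris that could contribute stray DNA. Lyse it in its own tube so that each result represents one transfer.
7. Quantify both mitochondrial genotypes. Calculate percentage carryover as 100 × BALB/c copies ÷ (BALB/c copies + NZB copies), which allows for differences in total copy number between oocytes.
8. Report the individual values and their median for each operator, together with the pipette size used.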